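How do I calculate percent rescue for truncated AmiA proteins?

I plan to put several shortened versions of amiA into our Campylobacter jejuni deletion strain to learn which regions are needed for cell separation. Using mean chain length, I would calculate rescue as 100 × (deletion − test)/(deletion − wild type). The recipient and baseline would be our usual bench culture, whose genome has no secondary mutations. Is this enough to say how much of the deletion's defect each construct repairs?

Best answer: The formula is fine, but the deletion value depends on passage history. With restreaking, C. jejuni lacking AmiA grows better and, by five passages, no longer makes its longest chains. Sequencing shows no suppressor to warn you. Support for this is descriptive, from plates and micrographs of one strain, so there is no correction factor to apply.

A bench-culture baseline measures rescue of an already softened defect. Simply substituting an early baseline is also misleading, because your constructs would get credit for improvement that comes with passage.

Start from your least-passaged deletion isolates, and try rebuilding the mutant if none remain. Image them immediately to establish severity, including the clumps. Then introduce the constructs, taking an empty-vector control and a full-length control through exactly the same number of transfers. Log those transfers and measure everything on 24-hour plates as early as possible.

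Calculate rescue against the passage-matched empty-vector control, and report that control beside the earliest deletion measurement, using the latter as your estimate of the deletion's effect.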